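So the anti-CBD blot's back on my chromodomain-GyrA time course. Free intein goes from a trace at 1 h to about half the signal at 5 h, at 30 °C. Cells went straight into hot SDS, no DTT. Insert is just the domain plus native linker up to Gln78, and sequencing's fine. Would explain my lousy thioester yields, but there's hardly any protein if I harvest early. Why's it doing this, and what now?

Your fusion is cleaving inside the cells, since lysis straight into hot SDS largely excludes the workup. Most likely GyrA forms its thioester as usual and water or cellular thiols cleave it. The residue just before the intein strongly affects that rate, and glutamine can leak badly at 30 °C despite its safe reputation, so Gln78 is what I'd change.

Try glycine first, replacing or following Gln78. It tends to survive expression, ligates quickly and can release well with MESNA, despite its poor ranking in cleavage tables. As backups, make an alanine variant, plus one ending a residue or two away in the linker. Lysine and arginine can leak too. Avoid aspartate, glutamate and asparagine, which bring side reactions, and proline, valine and isoleucine, which ligate slowly. Glycine doesn't work in every construct, so repeat the blot and test overnight MESNA cleavage on beads, because you need a junction that survives expression but still responds to thiol.

Meanwhile, grow the current construct in rich medium to an OD600 of about 1, cool it, and induce with 0.2 mM IPTG at 16 °C, sampling at 8 and 16 hours. Cold usually slows cleavage, and the extra cells help make up for slower expression. Purify promptly at 4 °C and pH 6.5 to 7, with extra chitin because free intein competes for it, then cleave overnight at room temperature with 200 mM MESNA in strongly buffered HEPES, pH 7.4. Cleave the variants the same way.

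Proteolysis of the linker is the less likely cause. The released chromodomain's intact mass will tell you: ending exactly at Gln78 points to the intein, while shorter products mean you should trim the linker. If every junction leaks, switch to the Sce VMA intein.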